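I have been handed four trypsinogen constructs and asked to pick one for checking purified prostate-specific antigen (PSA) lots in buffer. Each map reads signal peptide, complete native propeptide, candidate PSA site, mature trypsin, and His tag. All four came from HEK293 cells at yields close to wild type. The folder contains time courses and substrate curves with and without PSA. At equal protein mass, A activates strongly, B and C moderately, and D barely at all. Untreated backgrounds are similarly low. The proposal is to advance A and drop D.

Before dropping a site, I want to know whether the surrounding construct could have made it look bad. That can happen when a new site replaces trypsinogen's acidic propeptide. Expression and activatable enzyme can both fall, and the remedy is to restore the propeptide upstream and retest.

These maps already have the complete propeptide in that position. The healthy, similar yields fit with that, and only the site varies. There is nothing to restore, so I can read this as an ordinary site comparison.

I will finish the selection as follows.

1. I will check that each intended cut falls immediately before the first residue of mature trypsin. The tags are already at the C-terminus and can stay there.
2. I will tabulate yield and activity per milligram in separate columns so that the basis for the choice is clear.
3. I will use the existing time courses to compare activation rates and find where A levels off. A few hours would be unsurprising, but the curves will set the incubation.
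4. I will fit the substrate curves and divide each PSA-treated Vmax by its untreated Vmax, checking that Km stays roughly steady. With similar backgrounds, A should have the widest window.
5. I will confirm by immunoblot that A loses its propeptide, and send the activated product for N-terminal sequencing.
6. I will test any protease that could plausibly carry over in the PSA lots. Enterokinase would activate this scaffold, so I will verify that none is used in their preparation. Serum inhibitors are not a concern in this buffer assay.

For routine lot testing, I will then choose conditions in which the signal still rises with the amount of PSA. Provided the processing and specificity checks pass, A goes forward. D is a poor site for this reporter, and I will drop it without further cloning.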